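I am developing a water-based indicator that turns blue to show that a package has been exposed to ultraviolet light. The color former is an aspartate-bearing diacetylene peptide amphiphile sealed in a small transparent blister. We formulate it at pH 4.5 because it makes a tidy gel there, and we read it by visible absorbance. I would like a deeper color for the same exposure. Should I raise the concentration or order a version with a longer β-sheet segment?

Check the pH before paying for either. You selected it for gelation, and protonating the side chains may be costing you color. Diacetylene polymerization appears to depend on exact packing, which stronger assembly can spoil. A longer β-sheet segment can suppress the reaction too.

Fill blisters with about 5 mM amphiphile in unsalted water at pH 7, and prepare others at pH 5 and 9 alongside your current formula. Keep the liquid ones, because fibers can polymerize without forming a gel. Expose them identically, scanning at several times between 30 seconds and an hour. Use total absorbance across 400 to 700 nm to compare polymer formation, and A640/A530 to judge how blue and ordered it is. These readings will not give absolute yield.

Refine the pH around the strongest response. If the best formula flows, let the blister contain it. There is little evidence on where an aspartate peptide will peak, so treat 7 as your first trial, and recheck with the final salts and the intended light source.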